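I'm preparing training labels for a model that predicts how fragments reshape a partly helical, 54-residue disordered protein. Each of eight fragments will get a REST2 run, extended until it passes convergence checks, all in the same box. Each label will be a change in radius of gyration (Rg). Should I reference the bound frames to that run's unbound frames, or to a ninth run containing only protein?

Best answer: Short runs are the usual worry with simulated labels, but you already plan to extend yours to apparent convergence.

The subtler issue is that your first option lets each treatment choose its own reference. A binder that retains some shapes can leave an unrepresentative remainder when sampling is finite. Fragments that favour compact chains could thus inflate their own baselines, and your model would learn compaction that never occurred.

Unbound frames can be around 1 Å more expanded than protein simulated alone, probably from this sorting. Convergence checks don't exclude it, and it can constitute the entire label. You can't assume the offset is equal across fragments, either.

Take the ninth run, matching force field, box, ladder and length. Label each fragment with bound minus apo Rg and its uncertainty. Add a second label for the change in compact helical population, defined jointly by Rg and helicity, and test its sensitivity to both thresholds. Otherwise, fragments that enrich this state at constant mean size will be labelled inactive.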